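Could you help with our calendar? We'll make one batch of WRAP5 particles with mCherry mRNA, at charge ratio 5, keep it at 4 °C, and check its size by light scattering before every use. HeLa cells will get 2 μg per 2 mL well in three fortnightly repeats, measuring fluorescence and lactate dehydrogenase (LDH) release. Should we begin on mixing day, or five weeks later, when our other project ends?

Most people would fear unnoticed clumping, but your size checks cover that. I'm more interested in your treating portions of one waiting mixture as identical. Unless something halts it, the starting material in a tube can steadily turn into something else. Drug analysts meet this when a fragile metabolite goes missing during lengthy plasma preparation, probably by becoming another, although nearly all the radioactive label is recovered.

For you, the early form is probably excess free peptide, which injures membranes and may slowly attach to particles or the tube. Starting immediately would probably give you a harsh first repeat and a milder last one. You would blame erratic cells, or publish an average that describes neither age.

Take the later start. Storage time is a formulation variable for these particles, and it happens to work in your favour. At your dose, fresh ones cause roughly 20–40% of maximal LDH release, whereas after 30–90 days they cause very little and continue to express well. That rests on few experiments, and the shortest useful wait is unknown. Days 35, 49 and 63 all fall within the supported range. Save some peptide and frozen mRNA separately, and include a newly mixed control in the first repeat to confirm lower LDH with sufficient fluorescence.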